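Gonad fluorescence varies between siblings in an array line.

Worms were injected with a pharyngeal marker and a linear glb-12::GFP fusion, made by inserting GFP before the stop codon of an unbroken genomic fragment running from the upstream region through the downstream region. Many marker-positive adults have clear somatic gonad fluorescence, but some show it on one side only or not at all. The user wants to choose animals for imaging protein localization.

Treat this as ordinary array mosaicism. Somatic gonad expression from the glb-12 flanks fails when a replacement coding sequence removes the native introns, and such constructs need those introns supplied. This fusion contains the unbroken genomic gene, so every intron is already present and co-injecting intron fragments is unnecessary.

Arrays are lost during some cell divisions, which lets a worm keep the pharyngeal marker while lacking the transgene in its gonad. Examine at least ten animals from several lines, maintain lines that transmit well, and image individuals with clear expression in the cells of interest.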